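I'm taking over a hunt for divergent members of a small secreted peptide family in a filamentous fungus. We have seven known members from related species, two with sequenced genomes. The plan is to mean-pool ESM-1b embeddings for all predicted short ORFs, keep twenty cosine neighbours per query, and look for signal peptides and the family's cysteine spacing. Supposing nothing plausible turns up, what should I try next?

Between the embeddings and my shortlist sits a step that reduces each comparison to an angle. If some of what marks a family lies outside that angle, good representations can still yield bad rankings, particularly with a huge pool of unrelated entries. Feeding more examples through the same step may simply repeat the miss.

That could be my position with the fungal ORFs. In bacterial genomes, cosine can overlook a class II microcin with every query even though other distances retrieve it from the same embeddings. Lost length information is a plausible, unproven cause. I don't know that fungal peptides behave likewise, and reports from other labs are mixed. Still, I might abandon a genome that has the gene, or spend weeks collecting extra queries to no purpose.

My first move would be to rerank. I'll save the vectors before any normalization, then calculate Manhattan and Euclidean distances and sort from smallest to largest. Unit-length vectors won't do, as Euclidean distance would just hand back the cosine list.

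To choose among the three metrics, I'll search the two relatives' full ORF sets, omitting self-matches, and require their known peptides to reach the top five. With a metric that passes, I'll plot our fungus's 50 nearest distances per query and start with ORFs that rank first or second repeatedly and stand apart from the rest.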